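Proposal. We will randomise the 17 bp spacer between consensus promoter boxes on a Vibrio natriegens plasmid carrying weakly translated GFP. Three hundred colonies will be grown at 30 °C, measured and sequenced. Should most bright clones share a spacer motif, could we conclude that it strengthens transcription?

Review. You would be counting sequences after propagation, which can drop some and so inflate the rest. Assemblies of GC-rich genomes can similarly omit real gene clusters, possibly because short-read libraries underrepresent them. If your strongest promoters prevent colony growth, a motif could be common because it weakens them, reversing your conclusion.

In E. coli, near-optimal libraries can lose most variants even with weak translation, leaving an artificial ceiling and a surplus of dampening motifs. In your host this is only a suspicion. Please test it with promoterless and low-activity, 15 bp spacer libraries, using replicate assemblies and matched DNA and cells. Compare colony yields and several dozen sequences from each, including dim clones. Selection should show as fewer colonies and enrichment over the promoterless control. Then fix the motif in an otherwise random library to measure its effect.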